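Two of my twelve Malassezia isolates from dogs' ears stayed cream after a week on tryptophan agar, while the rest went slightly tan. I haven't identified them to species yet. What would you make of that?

Most likely this is ordinary variation within Malassezia pachydermatis, by far the commonest species in dogs' ears. Strong browning on tryptophan is mainly a feature of M. furfur, whereas only some M. pachydermatis strains make pigment, and they do so weakly and slowly. Cream versus slightly tan at one week is therefore a small difference, and it doesn't by itself suggest a second species.

The other possibility worth checking is that those two simply grew less or started from a lighter inoculum. If their growth is thinner, you can't yet call them pigment negative.

Keep the current plates bagged in the dark at 30 to 32 °C and read them at two, three and four weeks. If you repeat the test, use equally heavy, washed inocula from fresh cultures, with tryptophan as the sole nitrogen source. Include an uninoculated plate, since the medium itself can yellow, and a known M. furfur if you have one. If that control also stays pale, suspect the medium.

Meanwhile, look for broad-based budding under the microscope and streak all twelve on Sabouraud agar without added lipid. Continued growth after a second passage points to M. pachydermatis, although a few strains need extra lipid. Use ITS sequencing or MALDI-TOF for any that fail or look unusual. If the two grow well and remain cream on repeat, record them as non-producers under your conditions.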